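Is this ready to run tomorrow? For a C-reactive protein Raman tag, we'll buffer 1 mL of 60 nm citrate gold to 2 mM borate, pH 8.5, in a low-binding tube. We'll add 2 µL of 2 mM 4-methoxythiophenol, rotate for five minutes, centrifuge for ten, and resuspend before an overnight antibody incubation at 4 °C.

One step swaps out the layer that makes your particles repel each other. Whenever a replacement leaves too little charge, a colloid becomes fragile, and packing it into a pellet can clump it for good.

Here the methoxy thiol replaces citrate. Expect to lose most of the gold at the spin, even if the tube looks fine beforehand.

Polarity won't protect it. These tags are stable according to the substituent's Hammett σp: withdrawing groups retain negative charge, while the donors methoxy, hydroxy and amino bring aggregation. Change the reporter before running. Start from the high values, nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), and select whichever band stands clearest of your background. Keep your volumes and timings, and take an uncoated tube through them too. Commit the antibody once the resuspended tag is red and equals that tube in absorbance near 539 nm.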